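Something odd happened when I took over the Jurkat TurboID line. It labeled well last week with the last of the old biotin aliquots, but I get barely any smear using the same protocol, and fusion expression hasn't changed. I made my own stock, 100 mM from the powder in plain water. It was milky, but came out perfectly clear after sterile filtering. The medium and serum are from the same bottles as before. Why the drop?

You almost certainly filtered out the biotin. The free acid dissolves in plain water to only about 0.2 mg/mL, just under 1 mM, whereas 100 mM requires 24.4 mg/mL. The milkiness was undissolved powder, so your clear stock is roughly a hundred times weaker than its label. An intended 50 µM dose would have delivered about 0.5 µM.

Discard it and make 100 mM in cell culture grade DMSO, vortexing and warming to 37 °C until clear. This normally needs no filtering if handled aseptically. Freeze small aliquots at -20 °C, check for crystals after thawing, and dilute into warm medium. A 50 to 500 µM dose gives 0.05 to 0.5% DMSO, which you should match in controls.

If you prefer an aqueous stock, add about one equivalent of NaOH dropwise with stirring until the powder dissolves, finishing around pH 7 to 8. It must be clear before you filter it.

To confirm, label three wells for your usual time with no biotin, the filtered stock or the new stock, then run a streptavidin blot. The smear should return with the new stock. The endogenous carboxylase bands near 75 and 130 kDa provide a handy detection control: if they are also faint, replace the streptavidin conjugate and block with BSA, since milk contains biotin.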